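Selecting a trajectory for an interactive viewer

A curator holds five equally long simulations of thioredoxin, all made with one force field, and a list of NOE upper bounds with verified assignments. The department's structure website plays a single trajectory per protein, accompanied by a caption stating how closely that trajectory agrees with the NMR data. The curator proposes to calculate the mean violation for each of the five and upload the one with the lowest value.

The object being scored should match the object being described. When replicates jointly represent a protein in solution, as in judging a force field, their distances must be combined before violations are calculated. Different runs may supply different close contacts, and scoring them individually then exaggerates the disagreement with experiment.

Here the website plays one trajectory, and the caption describes only that trajectory. Contacts made in the other four will never reach the viewer. The curator's proposal is therefore correct.

Within each run, obtain the effective distance for every restraint from R = [mean(r^−p)]^(−1/p), averaging over frames. The exponent is 6 if the run greatly outlasts molecular tumbling, and 3 if it is comparable or shorter. Ensure that pseudoatom corrections enter only once. Subtract the upper bound from R, replace negative values with zero, and take the mean over the complete restraint list.

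Upload the run with the smallest mean. Its caption should give that value and the exponent, and identify the trajectory as the closest fitting of five.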